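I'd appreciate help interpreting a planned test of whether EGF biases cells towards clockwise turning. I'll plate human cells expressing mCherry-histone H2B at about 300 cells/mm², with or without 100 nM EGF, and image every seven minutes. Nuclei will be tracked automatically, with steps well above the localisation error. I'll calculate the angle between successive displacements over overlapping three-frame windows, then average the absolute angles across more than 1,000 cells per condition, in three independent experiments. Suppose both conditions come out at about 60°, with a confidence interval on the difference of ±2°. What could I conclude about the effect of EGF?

Let's draw two cells. One turns 60° clockwise at every step, while the other turns 60° left or right at random. Once we take absolute values, both score 60°, although one has complete clockwise bias and the other has none. Our measurement gives the same answer for any track and its mirror image.

Could a realistic bias still show up indirectly as larger turns? Suppose EGF shifts a broad, symmetric distribution of angles 10° clockwise. Clockwise turns grow and anticlockwise turns shrink, so the changes nearly cancel. With a mean magnitude of 60°, we would expect a rise of roughly 0.5° to 1°, comfortably inside our ±2° interval. Yet 10° every seven minutes amounts to a full rotation in about four hours. EGF could also change the split of turns from 50:50 to 70:30 without changing their size at all. The blind spot is therefore as large as the effect we want to find, and comparing against untreated cells cannot restore information discarded from both groups.

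We might also worry that overlapping windows share a displacement, making neighbouring angles dependent. That matters if we count every angle as independent, but summarising by cell and then by experiment deals with it.

We can conclude only that EGF changes the mean turn magnitude by no more than about 2° at this sampling interval. We cannot say whether it biases cells clockwise. Fortunately, the same tracks can answer that. We should compute signed angles using atan2 of the cross and dot products of successive displacements, then compare each cell's mean sine of the angle, or fraction of clockwise turns, between conditions across the three experiments. We also need to fix the viewing convention with an asymmetric object, because a downward image y-axis or mirrored optics can reverse the sign.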